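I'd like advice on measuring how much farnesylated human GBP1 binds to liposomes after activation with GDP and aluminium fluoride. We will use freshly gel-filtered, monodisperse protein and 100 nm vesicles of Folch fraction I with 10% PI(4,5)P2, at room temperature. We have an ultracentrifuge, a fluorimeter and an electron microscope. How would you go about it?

Aggregates in the stock would normally concern me, but fresh gel filtration deals with those. Activation, though, can itself create large particles. Whenever a protein can polymerise in solution, an assay that separates by size will count those polymers as bound.

GBP1 polymers sediment without any lipid, and beside Folch vesicles these discs and stacks can predominate, even with your added PI(4,5)P2. A spin could therefore report strong binding to nearly bare membranes. This lipid effect is unexplained and results elsewhere are mixed, so test your own mixture.

Use the fluorimeter, and include brain polar lipid extract as a positive control. Put Alexa Fluor 488 near the protein's C-terminus and 0.5% rhodamine-PE in the liposomes. Starting with 10 µM protein and 0.5 mg/ml lipid, excite at 495 nm, subtract directly excited acceptor emission, and calculate I590/(I590 + I520) before and after activation. Confirm any rise by finding fringed vesicles in negative stain. If only the control responds, switch to it or try Folch with 25% cholesterol.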